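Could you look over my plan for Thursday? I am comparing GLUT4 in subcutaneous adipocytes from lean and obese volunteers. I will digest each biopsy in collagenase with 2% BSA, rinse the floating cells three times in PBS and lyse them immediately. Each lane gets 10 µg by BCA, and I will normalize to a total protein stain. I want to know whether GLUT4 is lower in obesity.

As planned, your blot could understate GLUT4 and show a convincing false band. BSA survives three rinses and counts as sample in both the BCA assay and the stain. It can also bind antibodies at 60–65 kDa, close to GLUT4 at about 54 kDa.

Since you lyse immediately, leave BSA out of every buffer, including the collagenase digest. Yield does not appear to suffer, but the evidence is thin. Split your first biopsy, isolate with and without BSA, compare yields and probe for BSA. Distrust any band that follows albumin.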